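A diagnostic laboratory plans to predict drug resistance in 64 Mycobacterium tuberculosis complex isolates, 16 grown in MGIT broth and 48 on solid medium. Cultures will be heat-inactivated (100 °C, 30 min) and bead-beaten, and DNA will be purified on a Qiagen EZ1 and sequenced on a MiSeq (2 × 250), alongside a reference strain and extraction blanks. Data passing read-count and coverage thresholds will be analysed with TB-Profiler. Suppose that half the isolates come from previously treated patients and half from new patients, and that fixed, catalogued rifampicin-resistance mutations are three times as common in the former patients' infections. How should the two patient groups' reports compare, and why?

What does TB-Profiler actually respond to? It counts reads carrying variants against the reference genome and matches them to a catalogue, chiefly in rpoB for rifampicin. A fixed mutation should appear in essentially every tuberculosis read covering that position, whatever the patient's history.

I wonder first whether the culture medium could hide that signal. MGIT cultures often yield less mycobacterial DNA and can carry more human or other bacterial DNA than colonies do. To erase a fixed mutation, though, that would have to leave rpoB almost uncovered, and such samples should fail thresholds applied to mapped coverage. Growth conditions can shift the proportions of a mixed population, but a fixed mutation has no susceptible counterpart to overtake it. I'd expect at most a few broth samples to need repeating.

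Could anything give the signal without resistance? Heating and bead-beating damage DNA, but scattered errors won't produce the same substitution in nearly every read. Contaminating rpoB sequences or carry-over would generally appear as mixed calls, with the blanks and reference strain helping to expose carry-over. If the mutations were absent, I'd see well-covered wild-type rpoB from either medium, so neither effect plausibly creates a group difference.

I therefore expect rifampicin resistance to be reported about three times as often in previously treated patients, because their isolates carry the mutations more often and this workflow detects them reliably. With 32 isolates per group, that might be nine against three, purely as an illustration, and the observed ratio will be approximate. Resistant isolates in both groups should show mutant allele frequencies near 100%, and the mix of broth and solid cultures should not materially change the comparison.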